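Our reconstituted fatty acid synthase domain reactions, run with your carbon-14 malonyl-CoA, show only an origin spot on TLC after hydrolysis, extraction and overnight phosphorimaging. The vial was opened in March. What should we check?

Check first that the hydrolysate was properly acidified before extraction. Fatty acid salts extract poorly, and carried-over aqueous material leaves labeled malonate at the origin. Bring it to pH 2 or below, confirm with paper, extract with hexane, and develop in hexane, diethyl ether and acetic acid at 70:30:1. Take palmitate through the same workup and stain with primuline. If it is recovered and migrates, extraction and TLC are fine.

Next, suspect the reaction itself. Confirm that the ACP is holo by intact mass, use fresh NADPH, and make sure acetyl-CoA and every required domain are present. Separated domains often need ACP at 50 to 100 µM. Incomplete hydrolysis can also leave product on the protein, so try 0.5 M KOH at 65 °C for 30 to 60 minutes. Dry extracts gently, because short acids evaporate.

The March opening matters less than storage. Malonyl-CoA keeps best frozen in mildly acidic aliquots, and degrades with warmth, alkaline pH and repeated thawing. Radioactive decay is negligible, so normal counts don't prove it is intact.

The quickest overall test is a known active fatty acid synthase with this vial. Migrating product points to your domains. If that control fails despite a sound workup, check the label by radio-HPLC against unlabeled malonyl-CoA, or try a fresh vial. Keep the lot number and storage history for any replacement request.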